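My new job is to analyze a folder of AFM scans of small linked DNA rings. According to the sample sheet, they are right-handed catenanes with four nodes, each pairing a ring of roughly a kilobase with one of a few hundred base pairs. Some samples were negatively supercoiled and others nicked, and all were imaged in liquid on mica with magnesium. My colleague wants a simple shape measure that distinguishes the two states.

My instinct is to use openness as a measure of relaxation, but I should think about what reaches the surface. Magnesium-mediated adsorption lets small underwound circles exchange most of their writhe for twist, so the plectonemes I would be relying on largely disappear.

What remains is the effect of linking. A right-handed link pushes the bigger ring toward positive writhe. With a nick, it can form a loop that the smaller ring encircles, crowding the crossings together. Negative supercoiling pushes the other way. My measure could therefore run in reverse.

I will ask for scans of unlinked plasmids, nicked and supercoiled, in the same buffer. If few plectonemes persist, I will expect a higher clustered fraction in the nicked catenanes. To get that fraction, I will count crossing regions and outgoing branches, assign open, taut, bow-tie, clustered or unclassified labels, and divide the clustered count by all molecules, untraceable ones included.

Since this behavior is documented for just one geometry, I will verify its direction on our labeled samples first.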